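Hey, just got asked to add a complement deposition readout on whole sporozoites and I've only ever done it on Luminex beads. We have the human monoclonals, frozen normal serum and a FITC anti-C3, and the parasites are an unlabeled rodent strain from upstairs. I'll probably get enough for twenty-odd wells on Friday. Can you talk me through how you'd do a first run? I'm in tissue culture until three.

I'd do it in suspension and read it by flow. First, ask upstairs whether the strain expresses your antibodies' target, because falciparum CSP monoclonals generally need a transgenic rodent line.

1. Get freshly dissected salivary gland sporozoites, filter through a 35 to 40 µm mesh and keep them on ice. Aim for 30,000 to 50,000 per V-bottom well.
2. Run up to three monoclonals at 10 and 1 µg/mL in duplicate. Use the remaining wells for isotype, serum alone, your best antibody with heat-inactivated serum (56°C, 30 minutes), no serum, unstained parasites and single stains. Uninfected gland material helps identify debris.
3. Incubate with antibody in 25 µL for 30 minutes on ice, using a buffer with calcium and magnesium, such as GVB++.
4. Add 25 µL of 20% serum, freshly thawed and kept cold, for 10% final. Incubate for 15 to 30 minutes at 37°C.
5. Stop with cold PBS containing 1% BSA and 10 mM EDTA, and wash twice at about 3,000 × g for five minutes, if your plates and rotor allow. The pellet is invisible, so leave a little liquid behind.
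6. Stain with anti-C3 for 30 minutes on ice, starting at your bead dilution or 1:100, and confirm it recognizes your serum's species. Include a far-red DNA dye such as SYTO 61, then wash.
7. Acquire with log scatter and a low threshold, gate on the DNA-positive parasites, and report median FITC relative to isotype.

The main difficulty will be separating parasites from mosquito debris. If upstairs has a labeled, noncompeting anti-CSP, adding it after the complement step gives a better gate. Keep a little of each sample for microscopy, which is also your fallback if counts are poor.

If serum alone is bright, try 2.5 to 5% next time. If everything is negative, your usual beads run alongside will show whether the serum works, and an anti-human IgG well will show whether the antibody bound.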